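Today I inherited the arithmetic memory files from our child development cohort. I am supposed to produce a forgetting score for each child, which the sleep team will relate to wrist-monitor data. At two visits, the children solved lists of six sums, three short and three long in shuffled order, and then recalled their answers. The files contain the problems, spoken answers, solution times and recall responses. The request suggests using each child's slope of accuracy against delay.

Every list has exactly three long sums. An answer with many long sums after it therefore tends to come from a short one. That matters because children recall long-sum answers worse, even at the same position, although a sum adds nothing to its own answer's retention time. Raw slopes would understate forgetting by roughly that cost times the difference in long-sum share between delays. A child with a large cost could look like a child who hardly forgets, and the sleep analysis would inherit the mistake. Matching answer values would not help.

First I will score recall against the spoken answers, so that arithmetic slips do not count as memory failures.

Next I will tabulate accuracy by position, own length and later long sums, retaining delay contrasts only where position and own length match. Position one offers none, because its own length fixes the later count.

Then comes the essential fit: logit(probability correct) = child intercept + categorical position + visit + b × own sum is long + d × later long sums. I will let both b and d vary by child with partial pooling. For a rate per second, I can replace the count with later solution time.

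I will refit without b, taking a shift of d toward zero or above it as a sign of masking. I will also check whether wrong recalls match intermediate totals more often than equally close numbers. Competition from those totals is a plausible but untested explanation.

Before pooling, I will inspect estimates by position and visit, since the cost may be uneven and practice can change order effects. I must confirm that orders were counterbalanced across visits.

The sleep team will get d and b separately, with uncertainties and a note that d includes interference as well as time. These lists cannot also isolate preceding lengths, so for the next wave I will request independently assigned lengths and varying numbers of long sums.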